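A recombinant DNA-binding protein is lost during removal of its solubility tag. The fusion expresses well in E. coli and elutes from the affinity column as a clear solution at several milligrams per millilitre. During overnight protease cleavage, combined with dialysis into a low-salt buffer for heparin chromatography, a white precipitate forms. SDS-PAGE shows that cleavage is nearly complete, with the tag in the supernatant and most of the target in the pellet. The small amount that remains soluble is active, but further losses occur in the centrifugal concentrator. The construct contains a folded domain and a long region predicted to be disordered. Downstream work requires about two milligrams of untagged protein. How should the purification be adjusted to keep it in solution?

The likeliest cause is the low salt. DNA-binding proteins with disordered regions often need ionic strength to stay soluble, and yours loses its salt and its tag together. I'd cleave without low-salt dialysis, at about 1 mg/mL in 25 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM TCEP at 4 °C. Keep the pH at least a unit from the untagged protein's pI. TEV and 3C both work in this, though you may need extra.

First, cleave 50 µL aliquots at 150, 300, 500 and 750 mM NaCl alongside uncleaved controls, then spin and compare supernatants and pellets by SDS-PAGE.

- If salt rescues it, scale up. Dilute in portions immediately before heparin loading, to the lowest salt tolerated, often 250 to 300 mM, and elute towards 1.5 M.
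- If A260/A280 is above about 0.7, suspect bound nucleic acid, which can coprecipitate with the protein as salt falls. Treat the lysate with nuclease and wash the affinity column with 1 M NaCl.
- If it precipitates after cleavage at every salt concentration, the tag was masking poor solubility or folding. Try 0.2 to 0.4 M arginine hydrochloride, expression at 16 to 18 °C, and any required cofactor, such as zinc.

Try resuspending the existing pellet in buffer with 1 M NaCl, too. Low-salt precipitates often redissolve, although you should check activity and size exclusion behaviour before using the material.

Let a small heparin column do the concentrating by step elution, since centrifugal devices create very high concentrations at the membrane. Two milligrams is only 2 mL at 1 mg/mL. If you must spin, keep the salt high and mix every few minutes. Start with enough fusion to contain 6 to 10 mg of target, and flash-freeze the product in aliquots.

If it cannot tolerate heparin loading conditions, use reverse affinity and size exclusion in high salt. Failing that, cleave with a slight excess of its cognate DNA duplex or trim the disordered region, if downstream work permits.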